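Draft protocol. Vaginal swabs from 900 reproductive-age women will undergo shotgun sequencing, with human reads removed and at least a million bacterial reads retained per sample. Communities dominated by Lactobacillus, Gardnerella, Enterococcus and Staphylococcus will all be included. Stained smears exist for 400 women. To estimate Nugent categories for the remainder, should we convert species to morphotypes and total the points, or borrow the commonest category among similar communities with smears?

Comments. Host DNA would be the usual concern, but your bacterial read minimum covers it. The weak point is treating a scale's written rules as a forecast of what observers report. Outside the cases for which a scale was built, the two can part company.

With 16S profiles, this happens for Enterococcus- and Staphylococcus-dominated communities: the rules suggest 4–6, but slides most often score 0–3. The cause is unknown. Shotgun profiles also give proportions, so I suspect the first option would overstate your intermediate category, although that needs checking. Take the second, because scarce Lactobacillus reads don't reliably mean a raised score.

1. Match taxon names to a fixed reference and assign subtypes, inspecting weak matches.
2. Keep the Enterococcus and Staphylococcus subtypes apart from each other and from other Lactobacillus-poor communities.
3. Have the 400 smears scored blind, and tabulate categories by subtype. If the pattern carries over, 0–3 should lead in both.
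4. Predict from that table, marking subtypes represented by few women as uncertain.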